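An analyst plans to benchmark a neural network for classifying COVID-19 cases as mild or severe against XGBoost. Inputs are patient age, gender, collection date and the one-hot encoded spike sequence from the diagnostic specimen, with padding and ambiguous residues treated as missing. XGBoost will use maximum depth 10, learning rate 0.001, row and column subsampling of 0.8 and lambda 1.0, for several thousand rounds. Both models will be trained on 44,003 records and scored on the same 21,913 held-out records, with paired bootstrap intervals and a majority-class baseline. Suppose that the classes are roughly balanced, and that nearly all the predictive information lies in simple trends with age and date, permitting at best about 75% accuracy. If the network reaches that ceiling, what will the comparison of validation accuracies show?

Let's start with what XGBoost has to learn. The signal lies in simple trends with age and date, which trees capture with a few splits. The network is already at the ceiling, so it can only win if something holds XGBoost below it.

We might suspect the learning rate, since 0.001 is very small. Roughly, the unfitted part of a simple signal decays exponentially with learning rate times rounds, so after 3,000 rounds we have fitted around 95% of it, or a little less with column sampling. Accuracy also only requires predictions to fall on the correct side of one half. With balanced classes, that happens well before the probabilities converge.

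Next we can ask whether row and column sampling makes the result depend on the seed. Each tree sees about 35,000 records, and age and date each have an 80% chance of being available. A tree that misses one contributes a tiny step, which later trees make up for. Over thousands of trees, we would expect seed variation of roughly a tenth of a percentage point, too little to alter the comparison.

Finally, depth 10 allows the trees to fit some noise in the sparse spike columns. With 44,003 records, shrinkage and regularisation, the strong trends should still dominate, and the likely cost is a fraction of a point, perhaps one. For scale, the standard error of a 75% accuracy on 21,913 records is about 0.3 points, and the paired difference will be somewhat more precise.

So we should see a practical tie, with both models at about 74 to 75% and well above the majority baseline of roughly 50%. The paired interval will probably include zero or sit very close to it. That is a fair benchmark result, showing that both models have extracted essentially all the available information.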